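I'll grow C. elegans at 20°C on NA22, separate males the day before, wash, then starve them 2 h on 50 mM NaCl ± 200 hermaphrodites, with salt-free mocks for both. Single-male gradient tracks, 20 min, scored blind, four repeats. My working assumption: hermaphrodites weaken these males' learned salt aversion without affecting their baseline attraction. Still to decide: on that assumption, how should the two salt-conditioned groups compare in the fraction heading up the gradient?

Salt-starvation learning was worked out largely in hermaphrodites, so I should ask what it relies on and whether these males supply it. The animals must sense salt, be well fed beforehand, experience real starvation, and then move according to the gradient. Males have the same ASE salt-sensing neurons and can learn the aversion. They also roam in search of mates, which could dilute a directional score, but roaming would have to overwhelm chemotaxis to erase the comparison. Tracking them singly removes distraction by partners, and the mocks will show whether they navigate properly. Separating them the day before gives both groups the same history of mate deprivation.

Then I wonder about NA22, which grows thicker lawns than OP50. If 200 hermaphrodites brought enough bacteria along, the males might experience salt with food and stay attracted for that reason. That would take enough food to sustain feeding through much of the two hours. Provided the hermaphrodites are washed like the males, I expect only traces shared among hundreds of mouths, which should be far too little.

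On the stated assumption, I expect a larger fraction to head up the gradient among males conditioned on salt with hermaphrodites than among those conditioned on salt without them. Both salt-free mocks should show similarly high attraction. The group with hermaphrodites should therefore fall less far below its own mock, though weakened aversion need not mean complete recovery or even a majority heading towards salt.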